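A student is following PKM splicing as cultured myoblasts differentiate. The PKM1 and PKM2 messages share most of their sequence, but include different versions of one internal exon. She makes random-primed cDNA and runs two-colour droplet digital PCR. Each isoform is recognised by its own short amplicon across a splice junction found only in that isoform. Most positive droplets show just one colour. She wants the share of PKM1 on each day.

**1. When can reverse transcription distort droplet counts of overlapping transcripts?**

It does so when a transcript is identified by several regions appearing in one droplet. Random priming separates those regions, and any missed region makes a whole RNA look partial. That design calls for one gene-specific 3′ primer and a processive enzyme such as SuperScript IV, over spans up to about 3 kb. Experience differs between labs, so any linkage workflow, one-step or two-step, needs testing on RNA of known integrity.

**2. Do her single-colour droplets signal that problem?**

No. One junction amplicon identifies each isoform, however short the surrounding cDNA is. Each message should give one colour, and double positives reflect chance sharing. She can keep her random-primed cDNA.

**3. How should she calculate the share?**

After checking negative controls and assay specificity, she finds the fraction p of droplets positive for each colour, including double positives. Copies per droplet are λ = −ln(1 − p). The PKM1 share is λ₁/(λ₁ + λ₂), which she compares across days using independent cultures.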